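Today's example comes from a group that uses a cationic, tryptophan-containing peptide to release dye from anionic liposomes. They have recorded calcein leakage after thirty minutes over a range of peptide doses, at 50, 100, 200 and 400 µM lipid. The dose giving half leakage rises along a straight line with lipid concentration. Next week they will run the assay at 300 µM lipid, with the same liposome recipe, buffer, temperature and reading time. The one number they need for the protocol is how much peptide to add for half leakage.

The natural move is to read the dose off the line. Before we do, let us recall when that line gets people into trouble.

Equi-activity analysis writes it as P = x(L + W/K). Here P is total peptide, L is lipid, x is bound peptide per lipid, K is the mole-fraction partition coefficient, and W is the water concentration, 55.3 M at 37°C. Trouble begins when you take x and K as measurements of binding. However straight the line, they are only apparent, and K can come out severalfold above the value from tryptophan fluorescence. The evidence for that gap is narrow and its cause is unproven. Leakage may differ because it records irreversible escape of dye, whereas fluorescence counts peptides by their surroundings. Anyone who needs the amount bound should measure free peptide by separating tryptophan spectra into free and bound bands at the relevant concentrations.

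Now look at what this group wants. They want a dose that produces a given leakage, and that is exactly what they measured. No claim about binding enters the calculation, so we go ahead as usual.

First, take the dose giving half leakage at thirty minutes from each of the four curves. Second, fit those doses to P = aL + b, with both concentrations in micromolar. Third, look at the residuals to confirm that the line describes the whole range. Fourth, calculate P = 300a + b, and use the scatter among replicates to judge its uncertainty. Because 300 lies between 200 and 400, this is an interpolation. Finally, multiply that concentration by the final assay volume and divide by the stock concentration to get the volume to pipette.

The liposomes, buffer, temperature and timing are unchanged, so the line applies to next week's run. They can write that dose into the protocol without recording a single tryptophan spectrum.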